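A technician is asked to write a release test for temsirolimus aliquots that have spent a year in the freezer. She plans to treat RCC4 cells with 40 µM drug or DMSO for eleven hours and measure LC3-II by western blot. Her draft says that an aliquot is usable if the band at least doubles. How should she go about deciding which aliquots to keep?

**1. What would her draft do to a fully active aliquot?**

It would reject it. At this dose, temsirolimus lowers LC3-II in RCC4 cells at 9–16 hours. Autophagy both produces and destroys LC3-II, and the fall probably comes from faster clearance of autophagosomes.

**2. What should she do before fixing a criterion?**

She should establish the direction with a trusted batch at her own dose and time. She runs that batch and DMSO, each with and without a short chloroquine treatment, and blots for LC3-II, phospho-S6 and total S6. She judges phosphorylation without chloroquine, which can partly restore it. If phospho-S6 persists, she checks the drug and dosing before interpreting LC3. She then sets limits from at least three trusted-batch runs without chloroquine.

**3. Which aliquots should she keep?**

A weaker LC3-II band alone does not demonstrate mTOR inhibition. With the fall confirmed, she should keep aliquots whose drop, under the same conditions, lies within her limits and comes with loss of phospho-S6 and unchanged total S6.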